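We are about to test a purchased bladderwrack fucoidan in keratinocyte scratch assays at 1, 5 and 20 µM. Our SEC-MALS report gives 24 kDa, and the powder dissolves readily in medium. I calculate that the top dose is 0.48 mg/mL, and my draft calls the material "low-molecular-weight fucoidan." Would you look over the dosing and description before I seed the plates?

Your arithmetic holds, but SEC-MALS can return a value like yours for powder with no detectable fucoidan. Send some of this lot, untreated, for sugar analysis after hydrolysis and for sulfur measurement, and check for infrared sulfate absorption at 1210–1260 cm⁻¹. Ordinary carbohydrate bands will not do, since mannitol has them too. Go ahead if the results agree on substantial fucose and sulfate, and replace the lot if either is lacking. Meanwhile, drop the molarities and write "sold as fucoidan, identity unverified," giving the lot number and concentration in mg/mL.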